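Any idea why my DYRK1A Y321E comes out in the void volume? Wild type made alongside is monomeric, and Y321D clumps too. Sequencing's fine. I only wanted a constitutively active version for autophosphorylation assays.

Most likely the mutants are misfolded. DYRK1A autophosphorylates Tyr321 as it folds, and the phosphotyrosine then anchors the activation loop through nearby arginines. Glutamate and aspartate are too short and too weakly charged to mimic it well. With both mutants aggregating beside a monomeric wild type, the substitution is the obvious culprit.

Happily, wild type is already constitutively active, because it comes out of E. coli phosphorylated on Tyr321. I'd start with that, as follows.

1. Blot untreated and ATP-treated protein for your site, since it may already be largely phosphorylated.
2. For Ser97, switch to Y319E or Y319D, leaving Tyr321 intact. Express for 24 hours at 6 °C, purify cold, and allow two hours with ATP at 37 °C. Ser97 is modified during folding and barely returns after stripping. Cold holds it back, while the mutation seems to mimic the tyrosine phosphorylation needed first.
3. For other sites with a high baseline, treat with lambda phosphatase and 1 mM MnCl2 for 30 to 60 minutes at 30 °C, then repurify. Phospho-Tyr321 tends to resist this, but confirm activity on DYRKtide. Start with 100 µM ATP, 10 mM MgCl2 and 1 mM orthovanadate at 30 °C, sampling from 0 to 60 minutes.
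4. Include no-ATP and kinase-dead controls, such as K188R.

If you want to watch Tyr321 phosphorylation itself, neither of your mutants could report it, and cell-free translation of wild type is a better route. Should you need a Tyr321 mutant as a control, try Y321F, expecting reduced activity. I wouldn't spend time rescuing the void fractions, since even soluble Y321E is unlikely to be more active than wild type.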